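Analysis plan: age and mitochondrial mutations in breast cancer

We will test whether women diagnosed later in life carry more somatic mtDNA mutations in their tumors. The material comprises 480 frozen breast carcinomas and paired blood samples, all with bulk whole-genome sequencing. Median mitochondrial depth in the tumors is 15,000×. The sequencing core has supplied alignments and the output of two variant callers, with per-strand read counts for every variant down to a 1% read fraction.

The primary outcome will be mutations above 5% heteroplasmy. We will not simply count everything supplied, because systematic errors can survive deep sequencing, caller agreement, strand filters and subtraction of the normal, and may outnumber real mutations.

Qualifying variants must be reported by both callers, have at least two supporting reads on each strand, stay below 1% in blood and lie outside positions 513–525 and 3105–3109.

Before linking ages, we will chart their spectrum by strand and trinucleotide context, treating the control region separately. Elsewhere, heavy-strand C>T and light-strand T>C should predominate. Identically filtered calls at 3–5%, 2–3% and 1–2% will then be examined for loss of that asymmetry and for surplus transversions, chiefly T>G. Crowding near 1% will be treated as possible overcounting.

Because the evidence for 5% is narrow, we will allow a lower boundary, but only if all newly admitted intervals match the primary spectrum. Discordant intervals will be labeled unresolved and excluded from the age model. We will not interpret their exclusion as showing that low-level mutations are rare.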